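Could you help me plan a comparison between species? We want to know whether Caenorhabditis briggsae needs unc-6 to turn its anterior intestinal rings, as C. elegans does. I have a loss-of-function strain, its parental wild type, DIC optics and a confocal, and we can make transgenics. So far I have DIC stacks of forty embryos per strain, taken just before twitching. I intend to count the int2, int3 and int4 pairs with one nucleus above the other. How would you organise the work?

Change the readout to cell boundaries before you count anything. Nuclei can lie dorsal and ventral inside cells that remain left and right. In C. elegans, this can make almost complete failure look minor. Your DIC stacks could therefore suggest that C. briggsae barely needs unc-6 even if it depends on it.

1. Put an intestinal membrane reporter and a differently coloured general membrane reporter into both strains. Use them for every embryo, including those whose nuclei look normal.
2. Establish timing, direction and landmarks in wild type, since I cannot promise that they transfer between species. C. elegans starts rotating near 340 minutes and is scored at about 395–440 minutes, before movement interferes.
3. Collect confocal stacks and reslice across each ring. Identify rings using the four-cell int1 and the germ-cell-associated int5, which rotate little.
4. Mark the ventral midline at the ventral neurons, and the dorsal midline at the hypodermis between the dorsal muscle quadrants.
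5. Check that int2 forms its own two-cell ring. Record three or four cells separately as failed intercalation.
6. Find both boundaries between each pair. Score rotation only when both have travelled the same way, leaving one cell centred dorsally and one ventrally. Boundaries near the midlines mean no rotation, wherever the nuclei sit. One shifted edge or dorsal interdigitation is insufficient.
7. Follow embryos from before rotation, about every eight minutes, to identify the original right cell. In C. elegans it normally moves dorsally, clockwise as seen from the anterior. Record reversed turns separately.
8. Compare each ring with stage-matched wild type, allowing for some incomplete controls. Also score C. elegans unc-6 or unc-40 embryos. If int3 and int4 do not fail almost universally in those, correct your scoring before comparing species.

Do not extend these criteria to the posterior rings, which rotate later.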